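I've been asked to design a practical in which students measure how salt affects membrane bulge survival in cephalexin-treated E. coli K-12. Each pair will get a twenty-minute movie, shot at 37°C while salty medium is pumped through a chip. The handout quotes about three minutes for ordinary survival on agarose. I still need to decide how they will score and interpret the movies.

The exercise relies on a small object remaining joined to a larger one throughout a liquid exchange. A join that is adequate beforehand can fail then, without the final number revealing it. I remember that cultured gut glands can detach in magnesium-free buffer, probably because their adhesion proteins need magnesium, and their loss can look like increased secretion.

For my students the join is the bulge's neck, and the threat is mechanical. An attached bulge swells until it bursts, whereas one that the stream removes stops swelling and stays intact. They would time those survivors, compare with three minutes, and give salt all the credit.

The handout must say that gentle perfusion can itself lengthen survival, probably partly by detaching bulges. I'll give each pair a second movie as their baseline, with the same chip, drug, rate and switch but no added salt. Both will have frames every two seconds. Students will start timing at a radius of 0.2 μm and tick ruptured, detached, or lost to observation. They'll hand in the detached fraction for each movie, plus lifetimes with and without the detached bulges.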